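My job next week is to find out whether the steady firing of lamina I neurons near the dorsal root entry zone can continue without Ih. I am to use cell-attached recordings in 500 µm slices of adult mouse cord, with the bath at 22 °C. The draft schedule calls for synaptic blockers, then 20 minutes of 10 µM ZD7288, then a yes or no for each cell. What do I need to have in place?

The 20 minutes jumps out at me. In superficial dorsal horn under these conditions, 10 µM ZD7288 can take well over an hour to finish nearly all of its block. If a cell were still spiking when that schedule ended, I couldn't say it was managing without Ih.

Could I get away with picking shallow cells? I can't count on it. Slow penetration is only a guess, and the holdup might be in reaching the site inside the cell.

So I need two hours per cell. I'll run 5 µM NBQX and 20 µM picrotoxin for 30 minutes, then keep them on through 90 minutes of ZD7288, counting spontaneous spikes in the last five minutes of each stage. My cutoff for inhibition is a fifth of control, so a cell starting at 4 Hz would have to reach 0.8 Hz or less.

A cell going quiet that late won't settle the matter, given possible rundown or off-target effects. I'll add vehicle recordings of matching length and change the schedule to 90 minutes today.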